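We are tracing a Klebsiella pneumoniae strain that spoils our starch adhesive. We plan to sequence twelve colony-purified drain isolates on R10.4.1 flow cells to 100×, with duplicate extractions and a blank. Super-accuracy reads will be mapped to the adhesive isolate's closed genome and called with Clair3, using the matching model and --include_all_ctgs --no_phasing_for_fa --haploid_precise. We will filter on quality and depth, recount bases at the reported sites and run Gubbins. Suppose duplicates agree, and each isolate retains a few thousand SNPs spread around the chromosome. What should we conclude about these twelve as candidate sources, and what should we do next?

A few thousand SNPs remaining after Gubbins is far more than a recent source should show. Klebsiella typically accumulates a handful of substitutions per genome per year, so a drain population that recently seeded the adhesive should differ by something like tens.

Agreement between duplicates does not settle accuracy, because methylation can cause the same miscalls in both extractions. However, with R10.4.1 super-accuracy reads at 100× and a matching model, such errors would plausibly contribute tens or perhaps hundreds of sites. They also tend to give mixed base counts, which precise haploid calling and your recount should largely remove. They could obscure a close match, but are very unlikely to create this distance. Errors in the adhesive reference would also reproduce, appearing at identical positions in all twelve, but a reasonably polished closed genome should not contain thousands.

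A close relative could look distant after importing a large stretch of DNA, or through mismapping around repeats and prophages. Both would produce clusters, whereas your differences span the chromosome and survive recombination filtering. Mixed cultures fit poorly with colony purification and near-unanimous base counts. Even a hypermutator would struggle to accumulate thousands of changes over a typical spoilage episode.

The real limit is sampling. A drain can hold several Klebsiella lineages, so twelve mismatches could arise either because the strain lives elsewhere or because it is a minority you did not pick.

You can confidently exclude these twelve isolates as the recent source, without further sequencing to confirm it, although the drains themselves remain possible reservoirs. Keep the pipeline and spend the next run on new isolates from the starch, make-up water, mixing tanks and transfer lines, along with more colonies from the drains nearest the process.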